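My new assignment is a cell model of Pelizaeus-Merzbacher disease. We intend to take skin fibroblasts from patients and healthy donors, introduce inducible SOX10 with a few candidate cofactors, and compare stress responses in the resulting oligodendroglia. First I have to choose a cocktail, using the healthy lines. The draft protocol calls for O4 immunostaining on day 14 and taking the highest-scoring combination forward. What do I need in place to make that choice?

Every candidate contains SOX10, and that matters for an O4 readout. Adult rat adipose stromal cells proliferate and become O4-positive on Sox10 alone without fully converting. Should human fibroblasts share that response, I could end up modelling a myelin disease in cells that are not oligodendroglia.

For the rat cells, a usable score is the number of small, branched cells expressing myelin-associated glycoprotein (MAG), taken after three to four weeks or more. Day 14 would be too soon even there. Neither that score nor the rat cocktail is established for my cells, so I need to test both.

I will keep healthy fibroblasts on doxycycline for six weeks with vector, SOX10, or SOX10 plus OLIG2 and ZNF536, the human counterpart of Zfp536. If branched MAG-positive cells are mostly restricted to the triple, I can rank candidates that way and confirm the best by axon ensheathment under continued induction. Any other outcome could mean a failed marker or failed conversion. I would then discard nothing, check transduction, give wholly negative cultures longer, and try MBP and MOG qPCR relative to SOX10 alone. The patient vials stay frozen until this pilot is read.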